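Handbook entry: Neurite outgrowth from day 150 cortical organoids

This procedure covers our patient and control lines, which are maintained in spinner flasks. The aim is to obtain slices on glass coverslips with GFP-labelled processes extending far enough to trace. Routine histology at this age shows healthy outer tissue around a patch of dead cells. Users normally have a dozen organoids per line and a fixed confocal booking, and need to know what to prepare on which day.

Book the vibratome for the day of plating. Cutting weeks ahead to protect the centre, or resting slices over a weekend, risks the experiment because slices that have floated for even a few days can fail to stick to coated glass.

1. Leave the organoids whole until about five days before imaging. Pick the smaller ones, which tend to contain less dead tissue.
2. Add the GFP viral vector to the whole organoids 48 hours before cutting. It reaches cells near the rim, and no slice then has to wait for labelling.
3. Incubate coverslips overnight in 0.1 mg/mL poly-D-lysine, then rinse and dry them. On cutting day, apply equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for one hour at 37°C and rinse with saline. This has the surface ready when the tissue is. Matrigel is an alternative, but laminin alone needs a pilot.
4. Support the organoids in 3% low-melt agarose and cut 200–250 µm sections in ice-cold buffered saline, which limits damage.
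5. **Give the slices only 1–3 hours in the incubator, then plate them.** The cut face may become less adhesive as it heals, although that explanation is untested.
6. Select slices by the health of the rim, including those with holes. Dead centres tend to fall out during cutting or within days, and the remaining ring can attach and sprout.
7. Position each slice with a wide-bore tip and add medium gently to avoid dislodging it.
8. Refresh the medium after two days and check that nothing moves. If slices lift, review the time since cutting before altering the coating.
9. Look for outgrowth by about day four. Stain with neuronal and astrocyte markers before tracing, since astrocytic processes can resemble neurites.

The timing rests on limited qualitative evidence, with no known cutoff. Before adopting any delay, compare delayed and same-day slices from one batch.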